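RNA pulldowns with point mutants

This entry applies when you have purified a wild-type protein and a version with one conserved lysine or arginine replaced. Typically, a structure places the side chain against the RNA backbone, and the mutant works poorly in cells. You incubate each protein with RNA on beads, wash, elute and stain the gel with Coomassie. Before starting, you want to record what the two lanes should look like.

Expect a normal or slightly weaker mutant band if the residue makes one peripheral contact in a long, tightly binding channel.

1. Count the contacts that remain, because they can hold the RNA. Conservation and cellular defects show that a residue matters, but its job could include binding a partner protein.
2. Calculate the bound fraction, because micromolar reagents can conceal weakened binding. Use f = [S − sqrt(S² − 4PR)]/(2P), where P is total protein, R is total RNA sites, Kd is the dissociation constant and S = P + R + Kd. For 1 µM protein and 2 µM sites, raising Kd from 10 to 100 nM only lowers f from 99% to 92%.
3. Time the washes, because much faster dissociation can still empty the beads.
4. Lower your expectation for small interfaces, buried or base-specific contacts, misfolding or marginal binding, since these leave less in reserve.
5. Check by titrating protein against trace RNA in a gel shift. Results from different labs are mixed, and matching bands do not prove matching affinities.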